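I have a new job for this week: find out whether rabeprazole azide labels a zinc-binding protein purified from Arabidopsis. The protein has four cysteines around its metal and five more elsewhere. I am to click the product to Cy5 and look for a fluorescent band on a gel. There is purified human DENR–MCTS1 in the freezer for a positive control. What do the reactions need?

Those five spare cysteines need thought, because free thiols react with DBCO–Cy5 and may also pull off a disulfide-linked label. My instinct is to hold back N-ethylmaleimide (NEM) until the end so that it can't compete, as I would with living cells. Yet purified DENR–MCTS1 labels with NEM present, because its zinc-bound cysteines largely withstand capping. Its DENR band even looks stronger and cleaner than without NEM, though that rests on pictures rather than numbers.

I can't assume the plant protein will follow suit. NEM releases zinc over time, and 2.5–5 mM ruins some sites within 15 minutes. I'll start at 1 mM, with 2 µM probe for 10 minutes at room temperature, then click with 1 µM dye for 2 hours.

Even for DENR, the best order is an open question. For each protein, one non-reducing gel will carry NEM before, with and directly after the probe, plus no NEM. Every condition gets a dye-only lane to reveal background.

If early NEM gives the plant protein a brighter, cleaner band than late NEM, I'll adopt it. Otherwise I'll label and quench at once.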